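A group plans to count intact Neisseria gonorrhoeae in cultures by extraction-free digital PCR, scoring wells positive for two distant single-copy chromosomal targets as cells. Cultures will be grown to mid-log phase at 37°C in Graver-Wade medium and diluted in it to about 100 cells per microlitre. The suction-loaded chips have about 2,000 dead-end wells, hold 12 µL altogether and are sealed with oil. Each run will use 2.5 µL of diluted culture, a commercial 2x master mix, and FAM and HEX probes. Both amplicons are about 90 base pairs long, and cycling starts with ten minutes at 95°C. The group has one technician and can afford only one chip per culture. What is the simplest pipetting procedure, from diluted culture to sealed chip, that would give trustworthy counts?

The obvious procedure is to mix everything in one tube and load it, so let's see whether a double-positive well would still mean a cell.

We load 2.5 × 100 = 250 cells, or 250/2,000 = 0.125 per well, so Poisson correction handles shared wells. Ten minutes at 95°C should open gonococci, and short amplicons are forgiving. Medium makes up 2.5/12, or about 21%, of the reaction, but serious inhibition should show as poorly separated fluorescence. Multiple chromosomes within a cell stay in one well, although a diplococcus or clump will also count only once.

Free DNA from autolysis should mostly give single positives if fragmented, letting us estimate chance pairings on the same chip.

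What we can't dismiss is lysis before partitioning. Gonococci are fragile, and commercial master mixes often contain detergent. A cell bursting in the tube could disappear into single positives or scatter several long chromosomes that each score as a cell. Working quickly would reduce that risk, but we don't know the safe interval, and one chip can't distinguish this damage from autolysis in the culture.

Dead-end wells offer a way around it. If the culture enters first, cells meet the reagents mainly inside wells, where lysis keeps both targets together. There is no through-flow to wash them out. The cost is one extra addition and a risk of uneven filling, which we can at least see.

So we should draw in 2.5 µL of gently mixed culture, follow immediately with 9.5 µL of premix (6 µL of master mix plus 3.5 µL of primers, probes and water), and then seal with oil, admitting no air between additions. I'm moderately confident this will count intact cell units faithfully. Our one precaution is to check each image for evenly spread positives, rejecting chips where they crowd into one region.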